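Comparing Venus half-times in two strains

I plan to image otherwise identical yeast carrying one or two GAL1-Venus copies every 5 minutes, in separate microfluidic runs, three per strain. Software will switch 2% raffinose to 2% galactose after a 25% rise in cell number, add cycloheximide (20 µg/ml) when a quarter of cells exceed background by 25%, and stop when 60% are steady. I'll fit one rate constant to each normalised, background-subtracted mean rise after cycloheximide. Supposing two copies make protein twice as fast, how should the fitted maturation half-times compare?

Let's follow a Venus molecule. Galactose arrives, the protein is made, and it waits in a dark state until its chromophore matures. Cycloheximide then stops new arrivals, while folding and oxidation continue in the perfused cells. The remaining rise is the dark pool multiplied by (1 − exp(−kt)), so normalising removes the pool size and leaves k.

Do our triggers change that? Two-copy cells will reach the threshold sooner, so their molecules will be slightly younger when translation stops. With one rate-limiting step, age doesn't matter, because every dark molecule has the same chance of maturing in the next minute. Multiple slow steps could add a small lag, but we'd need very different mixtures of intermediates to shift the fit much. Both strains are caught early in induction, with the same sugar and drug, so that is unlikely.

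Stopping when 60% are steady could clip the tail, and would bias us if we treated the last point as complete maturation. By then, though, we should have most of the curve in both strains, and we can let the plateau float in the fit.

We should therefore expect essentially the same half-time, a ratio near one. Doubling synthesis brings cycloheximide forward, but doesn't make each Venus molecule mature faster.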